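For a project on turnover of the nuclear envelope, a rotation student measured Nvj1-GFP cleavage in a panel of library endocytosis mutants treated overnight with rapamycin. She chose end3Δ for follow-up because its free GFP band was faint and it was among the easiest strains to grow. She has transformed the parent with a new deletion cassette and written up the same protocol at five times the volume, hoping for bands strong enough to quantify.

Easy growth is a warning here, because cells without End3 are normally unwell and sensitive to heat. The library stock has probably adapted through a second mutation. Her transformants will lack that protection, and she should expect extensive death by 16 hours. Five times the volume will contain the same dead fraction, so weak cleavage will remain ambiguous.

Spotting both versions beside the parent at 25 and 37 °C will test the suspicion, although growth alone cannot prove it. Staining early and late in treatment will show how long fresh cells last.

Her main effort should go into degron-tagged End3 and Pan1. She can start with 250 µM auxin for 90 minutes, verify their loss, then add 200 ng/mL rapamycin, including solvent and untagged controls. She also needs a short assay. Overlap of Atg11 with the nuclear envelope receptor Atg39 at zero and three hours is a candidate to validate in wild type. Overnight blots belong with a milder mutant such as myo5Δ, accompanied by Pho8Δ60 measurements to establish selectivity.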